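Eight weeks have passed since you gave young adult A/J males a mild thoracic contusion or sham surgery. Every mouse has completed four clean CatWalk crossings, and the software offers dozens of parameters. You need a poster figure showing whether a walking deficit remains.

Plot girdle support first and four-paw support second.

**1. Why pass over the standard coordination measures?**

Healthy A/J mice already show roughly 50% regularity and abnormal print positions, which can hide mild injury.

**2. What do you calculate?**

Use 100 × support time / analyzed time, averaged per mouse. Girdle support means only both forepaws or only both hindpaws are down. Four-paw support means all are down.

**3. How do you judge the result?**

Test two-sided against your A/J shams. Evidence for this choice is limited, so adjust for speed and cross-check Basso scores.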